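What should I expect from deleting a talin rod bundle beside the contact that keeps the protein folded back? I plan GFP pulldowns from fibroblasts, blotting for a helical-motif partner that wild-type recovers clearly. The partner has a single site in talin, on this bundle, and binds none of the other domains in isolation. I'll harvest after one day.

Expect less binding. It's sensible to pause over any deletion near an internal clasp, since loosening a fold can reveal functions elsewhere. With some talin partners, removing a proven site actually raises recovery above wild-type, perhaps because similar bundles become reachable and more than repay the loss.

That requires other sites able to bind, however, and your partner has none. Even if talin opens completely, it will expose only domains that don't recognise this protein.

Run wild-type, deletion and GFP alone side by side in at least three experiments, and normalise to captured bait. The deletion should approach the GFP background, and you can read that drop as loss of the binding site.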